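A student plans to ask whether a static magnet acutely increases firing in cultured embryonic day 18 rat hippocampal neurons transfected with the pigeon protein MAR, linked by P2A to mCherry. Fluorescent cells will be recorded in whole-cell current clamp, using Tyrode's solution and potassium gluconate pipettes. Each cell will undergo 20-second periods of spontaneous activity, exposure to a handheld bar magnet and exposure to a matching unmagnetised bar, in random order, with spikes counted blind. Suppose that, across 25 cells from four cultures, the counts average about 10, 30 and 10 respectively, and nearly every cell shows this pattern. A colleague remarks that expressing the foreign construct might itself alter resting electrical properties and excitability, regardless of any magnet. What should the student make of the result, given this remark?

Let's ask what our spike count responds to: resting potential, input resistance, threshold and synaptic drive. Expressing a foreign construct could change any of these, so the colleague's mechanism is reasonable. But each neuron carries the same construct through all three periods. If it only altered excitability and the magnet did nothing, we would see perhaps 10, 10 and 10, or 30, 30 and 30. To give 10, 30 and 10, its effect would have to switch on whenever the magnet arrived. Random ordering also prevents drift during whole-cell recording from producing that pattern consistently.

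What else arrives with the magnet? The unmagnetised bar covers hand movement, shadows and proximity, and it changes nothing. A moving magnet could additionally induce a brief electrical transient or tug on steel near the pipette. However, transients are easily distinguished from full action potentials, and a disturbed seal would be unlikely to give a reversible tripling in nearly every cell. We can check the traces for baseline jumps and for firing that continues while the magnet is still.

So the student should conclude that magnet exposure acutely raises firing about threefold in these transfected neurons, from roughly 0.5 to 1.5 Hz. The remark does not undermine that comparison within cells. Whether MAR is required is a separate question, which we would answer by running mCherry-only neurons through the same protocol, also comparing their resting properties.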